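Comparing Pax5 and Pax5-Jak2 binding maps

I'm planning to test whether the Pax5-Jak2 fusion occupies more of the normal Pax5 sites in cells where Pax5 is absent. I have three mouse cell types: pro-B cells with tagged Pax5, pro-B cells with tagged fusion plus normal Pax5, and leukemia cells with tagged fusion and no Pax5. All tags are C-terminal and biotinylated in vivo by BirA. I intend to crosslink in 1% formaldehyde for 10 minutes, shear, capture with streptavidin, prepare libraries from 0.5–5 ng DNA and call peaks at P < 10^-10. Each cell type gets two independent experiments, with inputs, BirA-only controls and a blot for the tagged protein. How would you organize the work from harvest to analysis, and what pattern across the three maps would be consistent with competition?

Peak counts at a fixed threshold depend on library complexity and depth, so a 0.5 ng library could show fewer sites than a 5 ng library at identical occupancy. Mimicking competition would require consistently poorer fusion pro-B libraries in both experiments. With a shared tag and matched processing, that is unlikely and would show in duplication rates and background.

Leukemia cells may also differ in fusion abundance or chromatin accessibility. The blot addresses abundance, while accessibility limits proof of mechanism without undermining a test for consistency with competition.

Each experiment should process all three cell types together, using equal cell numbers, identical fixation and quenching, and matched fragment sizes. Inputs and blot samples are saved before capture, with BirA-only controls run alongside. Libraries should use similar DNA amounts and PCR cycles and be sequenced together. Peaks are then called at equal unique-read depth, and fusion signal is quantified across the reproducible Pax5 sites. Competition would appear as a broad Pax5 map, weaker fusion binding at a subset of those sites when Pax5 is present, and stronger fusion binding across more of them in leukemia cells lacking Pax5. Restoring Pax5 in the leukemia cells would test displacement directly.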